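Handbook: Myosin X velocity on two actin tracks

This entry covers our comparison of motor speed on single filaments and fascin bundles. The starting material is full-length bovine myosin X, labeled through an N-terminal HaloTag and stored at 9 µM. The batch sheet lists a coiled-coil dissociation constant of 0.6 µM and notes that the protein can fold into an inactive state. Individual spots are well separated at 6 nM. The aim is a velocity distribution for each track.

Each processive run comes from two chains that are paired and active while the camera is recording. Those chains may have paired in the storage tube. For total concentration C, equilibrium monomer is M = (Kd/4)(√(1 + 8C/Kd) − 1), and the paired fraction is 1 − M/C. This gives 83% at 9 µM and 2% at 6 nM, but the lower figure applies only after the excess dimers have had time to separate. Neither Kd nor an assumed on-rate reliably gives that time.

1. **Begin with the native protein alone.** Folded molecules do not prevent the active minority from walking, so cargo and lipid are unnecessary.
2. **Confirm that the tag is monomeric and far from the tail.** A tag that self-associates could create artificial dimers.
3. **Hold the stock at 9 µM.** A dilute working stock loses the dimers you need.
4. **Finish the flow cell first.** Any setup done after dilution uses up observation time.
5. **Dilute to 6 nM and load immediately, separately for every cell.** This is the decisive step, since it can initially deliver about forty times the equilibrium number of dimers.
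6. **Record for a few minutes at 5–10 frames per second.** In 50 mM KCl and 1 mM ATP at 30 °C, runs last roughly three seconds on either track. Reduce ATP to about 2 µM only when resolving steps.
7. **Plot runs per micrometer of actin per minute against time since dilution.** This defines the working window. Move to unbleached fields so that bleaching does not mimic dimer loss.
8. **Test an aged dilution too.** Slow dissociation remains unproven, and a lower run frequency would support it.
9. **Reserve zipper fusions for when they are needed.** Poor geometry can halve bundle speed. Retain the whole antiparallel coiled-coil, add a flexible linker of about twenty residues, and validate speed and stepping against full-length protein on both tracks.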